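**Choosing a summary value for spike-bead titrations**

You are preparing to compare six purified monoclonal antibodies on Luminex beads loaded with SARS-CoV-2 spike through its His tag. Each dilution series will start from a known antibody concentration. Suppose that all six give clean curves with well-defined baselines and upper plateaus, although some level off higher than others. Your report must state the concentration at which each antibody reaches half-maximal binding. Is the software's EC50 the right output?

**Action:** Fit each antibody's signal against its known concentration and take the EC50. Subtract the empty-bead signal first, use a four-parameter logistic model on a log-concentration axis, and let each curve have its own upper plateau.

**When EC50 causes trouble:** On tag-captured spike beads, EC50 is a poor way to rank antibody levels in plasma from infected people. The probable cause is that it leaves out plateau height, which varies greatly among plasmas. Signal over empty beads at one dilution, or area under the curve, serves that purpose better.

**Why this case is different:** You have purified antibodies whose concentrations are already known, so there is no unknown antibody level to rank. You want the half-maximal binding concentration, which is exactly what EC50 measures. Clean, complete curves define it well, and unequal plateaus do not change its meaning. A single-dilution signal or an area would answer a different question.

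**Resolution:** Keep the standard analysis, and report the six EC50 values in ng/mL or nM with their confidence intervals and assay conditions.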